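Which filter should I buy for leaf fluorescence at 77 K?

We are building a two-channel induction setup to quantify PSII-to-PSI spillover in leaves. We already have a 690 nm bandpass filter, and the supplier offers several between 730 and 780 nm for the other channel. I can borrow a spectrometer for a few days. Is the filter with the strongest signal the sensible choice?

**Best answer:** Probably buy 750 nm, but borrow the spectrometer first. The brightest region, 735–740 nm, includes PSII emission that looks just like spillover. The longest filters are no cure, since PSII's shallow tail makes up a growing proportion once PSI falls away.

Give replicate leaves 30 minutes of weak far-red light, freeze them, and follow induction spectrally. Save the Fm spectrum and calculate R = Fv/Fm at 690 nm and at 10 nm intervals through 730–780 nm. PSII raises R, so order the filter where R is smallest. Check each species and pretreatment, because the 750 nm guideline rests on limited material.

The same data estimate what that filter still admits. Model the PSII proportion as γ = (a + bλ)/Fm(λ), then fit R = γR690 + (1 − γ)RI across 730–780 nm, leaving a, b and pure PSI's ratio RI free. Require a reproduced trough, RI below all the data, and γ from zero to R/R690.

Your spillover fraction is (R/R690 − γ)/(1 − γ). Publish its sensitivity to slight tail curvature and to γ values of 0–0.20 too.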